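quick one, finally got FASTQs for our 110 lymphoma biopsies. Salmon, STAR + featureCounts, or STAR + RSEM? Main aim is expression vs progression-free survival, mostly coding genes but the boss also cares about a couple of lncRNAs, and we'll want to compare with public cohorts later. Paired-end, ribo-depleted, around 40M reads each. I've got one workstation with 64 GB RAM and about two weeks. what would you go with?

I'd use Salmon with the whole genome as a decoy. It handles reads shared between transcripts well, and the decoy reduces misassignment of the intronic and intergenic reads common in ribo-depleted libraries. Expect roughly one to three days for all 110 samples, depending on your cores.

- Run FastQC and MultiQC, and trim with fastp if there is adapter read-through.
- Build the index from the full GENCODE transcript set with k = 31, checking first that your lncRNAs are in that release.
- Quantify with `-l A --gcBias --seqBias` and 8 to 12 threads. Check that the inferred strandedness agrees across samples. Mapping rates well below those of poly(A) libraries are normal, so look mainly for outliers.
- Summarize to genes with tximport using `countsFromAbundance = "lengthScaledTPM"`. Keep genes with at least 10 counts in about 20% of samples, apply DESeq2's vst, and check a PCA for batch effects.
- Fit Cox models on continuous expression, per standard deviation, with FDR correction for any screen. Adjust for subtype and the relevant prognostic index, allowing roughly ten events per model term.

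STAR + featureCounts is better if you also want alignments for variants or thorough QC, particularly with FFPE biopsies. It needs around 32 to 40 GB of RAM, so run one sample at a time and allow several days. I'd only choose the slower STAR + RSEM to match a key cohort processed that way.

For the public comparison, reprocess their FASTQs through your pipeline where possible. Otherwise, fit each cohort separately and compare hazard ratios, since matching software won't remove the difference between poly(A) and ribo-depleted libraries.

Before the full run, put about six samples through both Salmon and STAR and view the lncRNAs in IGV. If they overlap another gene or sit in an intron, check that the reads follow their own exons and strand before your boss gets attached to a survival curve. If they're weakly expressed (roughly 1 TPM or less), patient rankings may depend on the pipeline. In that case, keep Salmon as primary but run all 110 through STAR + featureCounts too, and report the correlation and both hazard ratios from the same Cox model.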